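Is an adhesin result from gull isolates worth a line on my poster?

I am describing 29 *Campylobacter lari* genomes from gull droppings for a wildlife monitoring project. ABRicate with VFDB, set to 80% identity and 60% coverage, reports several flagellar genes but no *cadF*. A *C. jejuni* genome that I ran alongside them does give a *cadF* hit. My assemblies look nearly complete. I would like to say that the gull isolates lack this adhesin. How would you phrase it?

That sentence could present a limitation of your search as a fact about the bacteria. If the stored *cadF* comes from *C. jejuni*, a *C. lari* version might fall below 80% identity and vanish from the output. Your control tests only *C. jejuni*, and flagellar hits test only flagellar genes.

The same settings can miss *ail* in every *Yersinia enterocolitica* carrier while detecting it in *Y. pseudotuberculosis*, probably through reference divergence. That does not establish a failure for *cadF*, so check it yourself.

Most importantly, find a *C. lari* genome with a well-supported *cadF* gene and screen it without changing anything. No hit means that your negatives are uninformative. Also look up which species supplied the database entry.

Then annotate your assemblies with Bakta and align the candidates to a *C. lari* CadF reference. Related outer membrane proteins can get similar names, so choose cutoffs that retain known CadF and reject those relatives.

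Meanwhile, write: "The screen returned no *cadF* hits, and carriage is undetermined." Once validated, replace this with the confirmed count, methods, database version, thresholds and control result.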